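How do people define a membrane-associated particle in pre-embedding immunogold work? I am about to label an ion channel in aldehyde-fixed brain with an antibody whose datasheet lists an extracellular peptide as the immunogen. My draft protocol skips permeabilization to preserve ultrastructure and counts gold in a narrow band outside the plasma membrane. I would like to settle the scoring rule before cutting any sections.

Your rule needs a pilot first, because the immunogen does not guarantee the labeled side. K57/1, raised against an extracellular Kv4.2 loop, specifically labels the cytoplasmic side in fixed rodent brain. Nobody knows why, and the evidence covers only that antibody, but your draft would miss most of such a signal.

1. Look for images of your antibody in similarly fixed tissue, and give them priority over the datasheet.
2. Include sections permeabilized by sucrose cryoprotection and freeze-thawing.
3. Most importantly, count on both sides of membranes cut squarely across. Run an antibody to an intracellular region of the channel alongside, comparing side and distribution.
4. Confirm with peroxidase, whose product diffuses but identifies the compartment, or with SDS-digested replicas, inspecting both faces.
5. Treat knockout tissue identically, ideally identifying the relevant cells with an independent marker.

Keep inner labeling if it agrees with the second antibody and is lost in the knockout. That shows dependence on your channel, although it does not identify the bound epitope. Place your counting band wherever the validated signal lies.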